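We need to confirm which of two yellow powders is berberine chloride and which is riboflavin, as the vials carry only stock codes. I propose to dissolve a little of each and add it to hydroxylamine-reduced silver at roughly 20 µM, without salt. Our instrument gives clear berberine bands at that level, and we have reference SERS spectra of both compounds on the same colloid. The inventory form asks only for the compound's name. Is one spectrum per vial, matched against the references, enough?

Yes, a clear spectrum from each vial will do. Concentration matters on this colloid when you want the strongest berberine signal or need to turn intensity into an amount. The signal peaks near 1 µM and is weaker at 10–100 µM, so those jobs call for a concentration scan or closely spaced dilutions.

You only need a name, and that comes from the pattern of bands. Berberine's pattern barely changes with concentration, and your instrument shows it clearly at 20 µM. Being past the peak costs you intensity that you do not need.

Record a colloid blank so that you can recognise any background bands. Add each solution to its own portion of fresh colloid, and collect spectra under the settings used for your references. Subtract the baseline, then compare the positions and overall pattern of several bands with both references. Base the match on the whole pattern, without regard to which vial is brighter.

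Go ahead at 20 µM, and label each vial with the compound that its spectrum matches.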